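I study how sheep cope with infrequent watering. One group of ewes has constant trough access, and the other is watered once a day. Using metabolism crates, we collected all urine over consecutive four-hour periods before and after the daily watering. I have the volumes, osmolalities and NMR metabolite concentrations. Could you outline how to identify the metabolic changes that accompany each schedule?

Your once-daily ewes take their water in one large drink, so their urine is likely to swing in strength far more than that of the controls. A signal that stays level while osmolality falls fivefold will rise fivefold on normalization, imitating the schedule effect you are seeking.

Work on the undivided data first. In the most dilute collections, make sure the software has fitted real peaks, and tabulate readings below the quantification limit by schedule and period. Use a metabolite only in comparisons where it is dependable. Flag scattered low readings, and leave nondetects censored, because a stand-in constant would create the same illusion.

Then see whether concentration follows osmolality on a log-log plot, including within each schedule and period. Slopes near one support analyzing log(concentration/osmolality). Nearly constant compounds belong in a separate, undivided analysis. No tested boundary separates the two, so look at the confidence intervals.

Finally, use your volumes. Calculate concentration times volume and compare schedules period by period, especially for metabolites that peak just when osmolality is lowest.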